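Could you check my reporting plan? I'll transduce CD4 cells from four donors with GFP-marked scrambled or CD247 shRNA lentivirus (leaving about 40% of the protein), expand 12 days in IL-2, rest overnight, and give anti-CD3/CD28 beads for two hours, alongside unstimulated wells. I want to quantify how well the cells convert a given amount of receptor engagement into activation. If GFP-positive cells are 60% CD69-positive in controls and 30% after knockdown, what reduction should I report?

You can report a 50% relative reduction in CD69-positive cells, or 30 percentage points, at the same bead dose, but you can't report it as a reduction in activation per amount of receptor engagement.

My first thought is that equal beads mean equal input, but that requires similar receptor numbers on the cells. CD247 is the zeta chain, which limits assembly and surface export of the TCR–CD3 complex. With only 40% left, I'd expect surface CD3 to fall substantially, leaving less for the beads to engage. That pushes in the same direction as your result and could explain much or all of it. Zeta also carries signalling motifs, so a real conversion defect is possible, but these percentages can't separate the two.

I'd stain surface CD3 and CD28 on the rested GFP-positive cells before adding beads. Then I'd compare responses at matched surface CD3 across a bead titration, ideally sorting with a non-activating Fab, since stimulation itself downregulates CD3. Subtract the unstimulated background and analyse by donor. Any deficit remaining at matched engagement is the number you want.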